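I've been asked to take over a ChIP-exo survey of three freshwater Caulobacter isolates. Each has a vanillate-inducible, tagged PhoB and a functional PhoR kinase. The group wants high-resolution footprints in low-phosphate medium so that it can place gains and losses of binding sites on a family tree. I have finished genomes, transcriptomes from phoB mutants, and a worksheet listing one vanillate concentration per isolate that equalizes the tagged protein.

Exonuclease trimming sharpens a footprint, but the protein still has to be bound. The worksheet equalizes abundance while leaving the phosphorylated fraction free to differ, perhaps fivefold. Low phosphorylation can erase sites or favor additional ones, so I could draw false losses on any branch. Every isolate needs two induction levels and a phosphorylation measurement.

1. I'll choose a low dose that restores regulation and another about four times higher, checking the protein increase by Western blot.
2. At both doses, I'll separate cold, unboiled extracts on Phos-tag gels, because phospho-aspartate is labile. A heated sample will be my control. The fraction is shifted/(shifted + unshifted).
3. Multiplying that fraction by abundance will suggest which isolate needs more induction, though I can't use it as a normalization.
4. I'll process all six conditions in parallel with replicates, plus untagged and uninduced controls. The dose that rescues one isolate's signal may raise another's background.
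5. I'll fix one enrichment threshold and require an irreproducible discovery rate below 0.05. Isolates share a site if each passes at either dose. I'll report the doses separately too, since weak binding at low induction may be physiological.
6. I'll compare enrichment footprint by footprint alongside phosphorylation, splitting promoters from other positions, because totals cannot tell me activity. Opposite shifts in those classes, or widespread strengthening with induction, could reflect phosphorylation. Missing sites get a relaxed threshold, and persistently poor signal may need another dose.
7. Even absence at both doses won't prove loss. I'll consider phosphorylation first, then look for missing genes or promoter changes, and check regulation against the transcriptomes.

The two-dose rationale comes from one regulator in two strains, and other laboratories report mixed outcomes. Whether induction recovers sites favored by low phosphorylation is untested. Before annotating the tree, I'll check my own system by mapping footprints in a phoR mutant of the most phosphorylated isolate.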